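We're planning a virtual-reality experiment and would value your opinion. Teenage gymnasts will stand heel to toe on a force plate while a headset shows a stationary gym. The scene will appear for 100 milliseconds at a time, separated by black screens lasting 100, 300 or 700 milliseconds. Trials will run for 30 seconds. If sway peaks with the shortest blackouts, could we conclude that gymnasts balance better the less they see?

Your blackout parameter governs two things, and you are interpreting only one. When two properties move together, an effect of either is easily assigned to whichever happens to label the graph.

As the blank fraction grows from 50% to 75% to 87.5%, the scene's return rate drops from 5 to 2.5 to 1.25 Hz. If rapid switching upsets balance, you would be mistaking relief from flicker for a benefit of seeing less.

Strobe goggles with a fixed clear interval share this problem, and their levels are not an ordered dose. In firm-surface single-leg stance, healthy adults' sway flattens by about 50% occlusion, while people with chronic ankle instability possibly sway more at the faster setting. Why is untested, and neither pattern can be assumed for gymnasts in headsets.

Use your software to separate the two. Cross 50% and 87.5% blanking with 5 and 1.25 Hz, add uninterrupted viewing and eyes closed, and counterbalance the order. Your conclusion needs sway to fall with greater blanking while frequency stays the same.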